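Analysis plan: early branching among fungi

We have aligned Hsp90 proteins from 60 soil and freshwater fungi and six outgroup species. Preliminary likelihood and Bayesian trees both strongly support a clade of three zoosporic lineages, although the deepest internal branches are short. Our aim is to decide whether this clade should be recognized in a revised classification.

Support will not decide acceptance, because slowly evolving lineages can cluster through ancestral residues when faster relatives are pulled elsewhere. We will rank divergence independently of the inferred topology, using unique substitutions at nearly invariant columns and the parsimony attachments of 100 individually added random sequences. Branches receiving 5% or more, a heuristic cutoff, will be removed and the ranking repeated about four times to expose moderate divergence, with later rounds judged by rank. Should the three lineages remain slowest throughout, their grouping will be reported as indistinguishable from artifact, pending evidence from other genes.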